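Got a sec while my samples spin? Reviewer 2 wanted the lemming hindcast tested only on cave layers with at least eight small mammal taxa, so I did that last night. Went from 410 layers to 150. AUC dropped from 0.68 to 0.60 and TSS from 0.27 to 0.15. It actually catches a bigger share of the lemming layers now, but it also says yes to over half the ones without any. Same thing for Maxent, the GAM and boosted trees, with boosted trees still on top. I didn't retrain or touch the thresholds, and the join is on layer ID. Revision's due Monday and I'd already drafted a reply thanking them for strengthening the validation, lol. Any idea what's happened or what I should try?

My best bet is that the filter removed your easy absences. With predictions and thresholds fixed, your pattern means the rich layers, with or without lemmings, fall more often where the models predict presence. Sensitivity rises, but specificity falls further, so TSS drops. AUC can fall too, as you're now testing on harder cases where the climate looks suitable either way. All three models moving together fits that.

Compare the 150 kept and 260 dropped layers by predicted suitability, region and age, separately for those with and without lemmings. If the dropped absences score much lower, that's your explanation, and it needs reporting rather than fixing.

Why richness tracks suitability is less certain. The species-poor layers may be mostly from warm regions or periods, but also count false positives by cave. A few long, rich sequences may now dominate, in which case weight caves equally. Then check date ranges, since rich layers can span long periods and be matched to the wrong climate slice. For those, average predictions across the range.

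Before interpreting the drop, bootstrap by cave about 1,000 times, calculating both scores and their difference each time. With 150 layers, it could partly be noise, and the interval around 0.60 may include 0.5.

For Monday, report both tests with intervals, plus cutoffs of six and ten taxa as a sensitivity check, keeping eight as requested. Give counts, prevalence, sensitivity and specificity at each. You can still thank the reviewer, since the filter tests whether your model comparison holds. Say that boosted trees stay on top but discrimination is weak in the stricter subset, explain how the test layers changed, and soften any claims that depend on predicting absence.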